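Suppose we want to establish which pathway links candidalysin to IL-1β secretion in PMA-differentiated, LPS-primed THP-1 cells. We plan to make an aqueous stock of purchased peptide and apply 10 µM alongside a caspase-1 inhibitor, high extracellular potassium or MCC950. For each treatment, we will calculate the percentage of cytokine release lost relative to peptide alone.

Begin with what reaches the cells: nominal dose = dissolved peptide + insoluble peptide. An inhibitor acts on the response to that whole mixture, so percentage inhibition cannot tell us which part was responsible.

With water, candidalysin leaves microparticles, and the insoluble part holds most of the activity. All three planned treatments reduce IL-1β release by this preparation at 10 µM. Starting in DMSO removes the visible particles and gives similar THP-1 cytotoxicity at 1 µM, where none of the three reduces release. The calculated percentage thus depends on the preparation.

It follows that a claim about dissolved peptide requires a stimulus without particles. Add 302 µL of neat DMSO per mg of powder to get 1 mM. Treat at about 1 µM in serum-free medium, holding DMSO at 1% everywhere.

Since the pattern isn't the same in every laboratory, view both preparations at 10 µM and 200×. Then compare them at 0.1, 1 and 10 µM, with and without MCC950 (2 µM, one hour beforehand), using nigericin as the control. Assign NLRP3 to dissolved peptide only if inhibition persists where particles are absent.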